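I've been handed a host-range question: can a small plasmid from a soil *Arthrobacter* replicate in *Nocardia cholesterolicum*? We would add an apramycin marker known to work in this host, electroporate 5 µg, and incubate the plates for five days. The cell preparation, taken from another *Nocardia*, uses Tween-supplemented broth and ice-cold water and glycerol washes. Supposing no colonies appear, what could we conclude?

We'd be drawing meaning from an absence, with a delivery method validated only in a relative. A negative says something about events inside a cell only if the material got there. When borrowed handling causes cells to bunch up, delivery can fail, probably because most of them are covered by others.

In our case, the cold washes could do the bunching. They can leave *N. cholesterolicum* heavily clumped and barely transformable, even with a suitable plasmid. Blank plates would then look exactly like a failure to replicate, and we'd report too narrow a host range. As the plan stands, I could conclude almost nothing.

This organism tends to clump less and give far more transformants after room-temperature washes, though clumping isn't proven to be the reason. I'll therefore do all three water washes and the 10% glycerol wash at room temperature, inspect each resuspension, and move the cells to ice only when they're finished. From that same fresh batch, I'll pulse a plasmid known to replicate here, along with a no-DNA control. I'll count empty test plates as evidence that the plasmid can't establish itself only if the cells were well dispersed and the known plasmid gives ample colonies, in independent preparations.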